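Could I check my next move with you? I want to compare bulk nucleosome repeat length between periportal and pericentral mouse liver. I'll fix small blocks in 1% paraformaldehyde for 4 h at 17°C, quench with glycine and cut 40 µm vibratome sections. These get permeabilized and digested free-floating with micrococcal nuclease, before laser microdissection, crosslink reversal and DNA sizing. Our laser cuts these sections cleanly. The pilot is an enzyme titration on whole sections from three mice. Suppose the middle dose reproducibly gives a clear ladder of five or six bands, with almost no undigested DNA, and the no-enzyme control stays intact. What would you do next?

Before building on that ladder, I would consider whether anything besides a good nuclease digest could have made it. Liver has endogenous nucleases that cut between nucleosomes, and the centres of blocks take time to fix. However, your no-enzyme sections went through the same handling and stayed intact, so the cutting can reasonably be credited to the enzyme you added.

A 40 µm fixed section might also digest only at its faces, giving a ladder from a small minority of nuclei. That would leave plenty of long DNA from the interior, and you see almost none. Such DNA could be missing because crosslinked material extracts poorly, but the intact control shows that your preparation recovers long DNA when it is present. The same observation argues against either zone being largely undigested, since each makes up a substantial part of the section.

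The remaining issue is whether the regional comparison could be distorted. Fragments wandering between zones would erase a difference, but chromatin fixed for four hours should mostly remain in its nuclei, and anything escaping is diluted into the bath. Conversely, somewhat faster digestion in one zone could mimic a shorter repeat by trimming fragment ends. Both zones share a section and an enzyme bath, though, and five or six bands let you calculate repeat length in the standard way, from the slope of fragment size against band number. Trimming mainly changes the intercept. Further titration on whole sections would tell you nothing more about that than the dissected ladders will.

I would go ahead with the microdissection at the middle dose. Collect periportal and pericentral regions from the same sections, using portal tracts and central veins as landmarks, pool enough of each for sizing, and compare the slopes as pairs within each mouse. I think it very likely that you will get interpretable ladders, although whether the zones actually differ remains open. Your pilot would have done its job.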